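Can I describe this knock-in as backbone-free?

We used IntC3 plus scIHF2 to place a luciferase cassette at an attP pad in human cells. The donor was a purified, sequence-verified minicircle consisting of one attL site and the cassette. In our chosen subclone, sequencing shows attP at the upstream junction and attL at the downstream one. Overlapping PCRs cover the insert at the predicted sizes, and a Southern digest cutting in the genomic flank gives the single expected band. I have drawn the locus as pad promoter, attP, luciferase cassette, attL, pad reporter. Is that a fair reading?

Your reading is right, and you can call the locus backbone-free.

Unexpected backbone becomes a concern when IntC3 is given a full plasmid bearing both attB and attL. People assume those sites will recombine with each other and discard the bacterial portion first, whereas the enzyme tends to insert the intact plasmid through attL. What you transfected was a purified circle with a single site and no bacterial portion. There was no second donor site to compete and no backbone to carry along.

The map therefore follows from opening the circle at its one site. Swapping arms between attP and attL regenerates an attP and an attL, which are the junctions you sequenced. You should not expect an attR. The overlapping PCRs account for the DNA between those junctions, and the Southern band supports one copy at the intended position.

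Those are the usual checks, and they agree. Present the map with the junction reads and the blot, freeze stocks of the subclone, and carry on with your luciferase assays.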